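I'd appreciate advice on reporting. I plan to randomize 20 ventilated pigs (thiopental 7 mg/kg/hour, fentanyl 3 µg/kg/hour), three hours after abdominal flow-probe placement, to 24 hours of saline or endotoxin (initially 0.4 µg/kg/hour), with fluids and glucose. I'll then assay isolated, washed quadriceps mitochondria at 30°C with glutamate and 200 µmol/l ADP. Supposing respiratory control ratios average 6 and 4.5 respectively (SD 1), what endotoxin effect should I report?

If this result proved misleading, where would I look? I'd first suspect surgery and prolonged anaesthesia, particularly because barbiturates inhibit complex I, through which glutamate feeds respiration. But both randomized groups share those exposures. Endotoxin could alter thiopental clearance, yet isolation, washing and dilution should remove most of this reversible inhibitor. A control ratio of 6 also indicates well-coupled mitochondria with room to deteriorate, so I doubt that the background treatment created or concealed the difference.

Next I'd examine the ratio itself. A fall from 6 to 4.5 could mean 25% slower ADP-stimulated respiration or 33% faster resting respiration. That leaves the effect intact, but I would need both rates before calling it uncoupling.

With ten pigs per group, I get a standard error for the difference of about 0.45 and a t of 3.35 on 18 degrees of freedom.

I would report that, in anaesthetized, surgically instrumented pigs, 24 hours of endotoxin lowered the glutamate-supported respiratory control ratio of isolated quadriceps mitochondria at 30°C from 6.0 to 4.5 compared with saline. That is a reduction of 1.5, or 25% (95% confidence interval about 0.6 to 2.4 ratio units, p ≈ 0.004). I'd give state 3 and state 4 rates alongside it.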